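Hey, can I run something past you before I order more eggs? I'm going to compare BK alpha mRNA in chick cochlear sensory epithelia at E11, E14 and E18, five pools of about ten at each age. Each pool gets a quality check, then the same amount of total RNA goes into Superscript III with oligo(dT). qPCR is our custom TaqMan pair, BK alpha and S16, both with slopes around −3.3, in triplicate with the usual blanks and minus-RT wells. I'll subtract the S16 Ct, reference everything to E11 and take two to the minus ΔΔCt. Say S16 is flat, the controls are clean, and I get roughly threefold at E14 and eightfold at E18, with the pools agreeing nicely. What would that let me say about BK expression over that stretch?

A threefold and an eightfold rise correspond to ΔΔCt values of about −1.6 and −3.0 cycles. The question is whether anything in the measurement could produce shifts that large without a change in transcript abundance.

Unequal amplification efficiency is one candidate, since the calculation assumes doubling in every cycle. However, slopes near −3.3 put both assays at about 100% efficiency. With S16 flat, the result depends almost entirely on the BK assay, and even true efficiencies of 90% or 110% would only turn eightfold into roughly sevenfold or ninefold. That would leave the conclusion intact.

Reverse transcription could also vary with RNA input or quality, particularly as oligo(dT) priming depends on intact transcripts. Here the input is equal, each pool is quality checked, and the flat S16 indicates comparable cDNA yields. An artefact would have to alter BK recovery eightfold, progressively with age and consistently across pools, while sparing S16. Nothing described suggests that. The clean blanks and minus-RT wells also exclude meaningful contamination or genomic signal.

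The result would therefore support the statement that BK alpha mRNA in the cochlear sensory epithelium rises about threefold by E14 and eightfold by E18, relative to E11 and normalised to S16. That includes a further increase of about 2.7-fold between E14 and E18. Because S16 is steady at equal input, BK message also rises as a share of total RNA. This is a tissue average for the transcripts the probe recognises, so claims about individual hair cells, channel protein or currents would need their own measurements. The design answers the question as it stands, and the eggs can be ordered.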